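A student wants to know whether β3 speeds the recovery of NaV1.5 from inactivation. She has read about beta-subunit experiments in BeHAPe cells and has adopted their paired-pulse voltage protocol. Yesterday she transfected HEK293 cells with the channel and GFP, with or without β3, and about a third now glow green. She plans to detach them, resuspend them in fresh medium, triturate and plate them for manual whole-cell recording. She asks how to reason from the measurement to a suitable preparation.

Recovery is measured as the second pulse's peak current divided by the first, across a range of intervals. That ratio is trustworthy only when voltage is well controlled and leak is small. Voltage control calls for an isolated cell, and low leak calls for a gigaohm seal on smooth membrane. A preparation must therefore separate the cells while leaving them able to seal.

Those demands conflict in BeHAPe cells, which bleb after exposure to fresh medium or pipetting shear. That line needs conditioned medium started over a week ahead, dispersal through a 10 µm mesh and recording within about 30 minutes in the bath.

Her cells, however, are HEK293, and she has borrowed only the voltage commands. HEK293 cells routinely tolerate fresh medium and trituration, so her plan meets both demands.

She should detach the cells, resuspend them in fresh medium, triturate until they separate and plate them sparsely. Once they attach, she can patch isolated green cells, compensate series resistance, fit recovery against interval and compare the time constants with and without β3.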